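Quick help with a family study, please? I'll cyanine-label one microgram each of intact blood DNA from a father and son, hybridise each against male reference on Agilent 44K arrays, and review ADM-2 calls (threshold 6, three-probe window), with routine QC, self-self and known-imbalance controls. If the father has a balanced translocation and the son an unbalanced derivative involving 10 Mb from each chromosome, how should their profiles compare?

The father's profile should be essentially flat across both chromosomes, while the son's should show a 10 Mb gain from one and a 10 Mb loss from the other.

Array CGH measures copy number. The father's segments have changed places, but he still has two copies of each, so his log2 ratios stay near zero. The son has three copies of one segment and one copy of the other, giving ideal log2 ratios of +0.58 and −1, often somewhat compressed in practice. For a typical reciprocal translocation, each change will run from the breakpoint to the end of the chromosome arm.

Labelling bias or hybridisation noise can nudge a few neighbouring probes enough to produce a small call near your three-probe limit. However, 10 Mb covers very roughly 150 probes on a 44K array. With intact DNA and passing QC, noise will not plausibly create or conceal a sustained step of that size across so many probes, and your self-self and known-imbalance controls would reveal a run performing that badly.

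Either person may also show small, ordinary copy number variants relative to the reference. The son's two transitions will locate the breakpoints to within the local probe spacing, and the father's normal-looking profile is exactly what you should expect from a balanced carrier.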